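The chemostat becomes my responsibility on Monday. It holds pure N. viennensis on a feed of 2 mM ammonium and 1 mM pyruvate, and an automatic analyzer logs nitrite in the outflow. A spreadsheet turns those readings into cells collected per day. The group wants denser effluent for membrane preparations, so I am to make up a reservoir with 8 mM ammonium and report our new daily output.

The reservoir recipe matters most. Every liter will carry four times the ammonium, so the cells will make more peroxide and use up more pyruvate removing it. I need at least 1 mol of pyruvate per 2 mol of ammonium, so the feed gets 4 mM. Left at 1 mM, the culture could oxidize the extra ammonia without making extra cells, and the spreadsheet would report biomass that does not exist.

The analyzer cannot reveal that failure. I will count effluent samples and calculate output as cells per mL × mL collected per day. If nitrite rises after the switch and counts do not, I will recheck the feed ratio, correct it and count again. Since the true minimum is unknown, those counts are also my test of the recipe.

I should lower the dilution rate at first and watch residual ammonium, because a rate suited to lean feed may leave much of this one unused. Each rate needs its own cells-per-nitrite calibration. I will also look for bacterial contaminants and for wall biofilm, which can mask washout.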